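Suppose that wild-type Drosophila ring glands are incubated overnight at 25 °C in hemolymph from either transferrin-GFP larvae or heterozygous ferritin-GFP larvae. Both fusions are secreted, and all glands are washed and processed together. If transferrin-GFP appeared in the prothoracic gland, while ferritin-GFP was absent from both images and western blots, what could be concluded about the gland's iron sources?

Both methods detect a tag, and neither detects the material being transported. Their agreement adds little, since both can miss a carrier that brings much material per tag, or one that its tag disables.

Here transferrin brings about one iron atom per GFP, and ferritin roughly a thousand. GFP on the cage might also prevent receptor binding. Neither explanation is established, but this gland can lack detectable ferritin-GFP while apparently obtaining ferritin iron. Concluding that it uses only transferrin would be unjustified. The result shows transferrin accumulation and leaves ferritin undecided.

To pursue ferritin, switch to AGBE-knockdown glands, whose trafficking works but whose iron starvation produces red fluorescence and high Alas expression. After 24–48 hours in hemolymph, look for both to fall below medium-only values. Ferritin is implicated, indirectly, if iron-fed donors rescue even when depleted of transferrin-1, while iron-chelated donors and free ferric ammonium citrate do not.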